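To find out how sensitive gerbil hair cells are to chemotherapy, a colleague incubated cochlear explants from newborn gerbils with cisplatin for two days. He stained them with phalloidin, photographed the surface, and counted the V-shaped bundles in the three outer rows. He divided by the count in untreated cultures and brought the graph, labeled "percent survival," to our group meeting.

This graph shows bundles remaining, which may modestly overstate survival. Cisplatin can decapitate hair cells, so a bundle may persist without a body. Surface counts can suffice for gentamicin, which seldom does this in neonatal mouse cultures, but cisplatin needs a second label. He should add myosin VIIa staining, focus down through each cell, and count only bundles connected to bodies. Intact survival is then 100 times the treated mean divided by the control mean, both scored this way. Recording the bodiless bundles will show how large the error is in gerbils.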